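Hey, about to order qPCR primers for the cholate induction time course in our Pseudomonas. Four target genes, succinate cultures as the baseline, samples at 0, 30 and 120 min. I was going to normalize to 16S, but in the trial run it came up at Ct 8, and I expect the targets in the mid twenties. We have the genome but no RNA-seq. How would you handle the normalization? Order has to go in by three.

I would order primers for four candidate reference genes, rpoD, gyrB, proC and recA, and normalize to the geometric mean of the two or three that prove most stable. At Ct 8, 16S is roughly 100,000 times more abundant than your targets, which makes baseline setting awkward, and rRNA may not track mRNA through a change of carbon source.

For today's order:

- Design against your own genome in Primer3 or Primer-BLAST, aiming for products of 80 to 150 bp, primers of 18 to 22 bases and a Tm near 60 °C.
- Check for second binding sites, especially for the targets, since steroid degradation genes often have paralogues.
- Standard desalted oligos are fine. If the budget allows, get two pairs per target so that one failure doesn't hold you up.

When they arrive:

- Run a five-point dilution series for each pair, looking for 90 to 110% efficiency and a single melt peak.
- Test the references on both substrates at all three times, using equal amounts of DNase-treated RNA and no-RT controls. Keep those that vary by no more than about half a cycle to one cycle, with no trend by substrate or time. You can rank them with geNorm or NormFinder.
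- Use at least three biological replicates and compare cholate with succinate at the same time point, washing and transferring both identically. Do the statistics on the ΔCt values.

Watch the 30 minute samples most closely, since cells adapting to cholate may be briefly starved and turn down several housekeeping genes together. If all four drift, fall back on 16S with the cDNA diluted a further 1,000-fold for that assay alone, which should bring it to about Ct 18, and check the result against normalization to RNA input.

If design time runs short, get rpoD and gyrB in with the targets. With your existing 16S primers, that is a workable set.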